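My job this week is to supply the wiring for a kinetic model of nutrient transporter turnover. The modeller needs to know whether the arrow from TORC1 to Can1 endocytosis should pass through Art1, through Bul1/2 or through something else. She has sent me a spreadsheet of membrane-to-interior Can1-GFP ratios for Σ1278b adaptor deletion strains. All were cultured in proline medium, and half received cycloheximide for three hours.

The adaptor requirement behind such ratios changes with the nitrogen source. Proline seems an ideal resting state, yet cycloheximide apparently needs neither Art1 nor Bul1/2 there. That route is unexplained and thinly documented, so I should check our triple mutant and model it separately.

For her arrow, I need cycloheximide ratios from ammonium cultures lacking arginine, lysine and histidine, substrates that might bring in Art1. I expect losing Bul1/2 to essentially abolish that response. Any further proline runs should use ammonium as the stimulus, in ypt6Δ cells so that recycling cannot conceal endocytosis.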